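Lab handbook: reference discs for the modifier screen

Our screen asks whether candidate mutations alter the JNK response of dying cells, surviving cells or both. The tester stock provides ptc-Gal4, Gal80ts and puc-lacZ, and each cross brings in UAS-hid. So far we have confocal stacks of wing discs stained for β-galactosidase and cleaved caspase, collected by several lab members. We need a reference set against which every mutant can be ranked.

Dying cells display puc-lacZ for only a limited period, beginning hours after caspase activation and ending as apoptosis advances. A reference collected outside that period cannot reveal mutations that weaken their response. Reuse old stacks only if their temperature history matches the schedule established below.

1. Include UAS-GFP and rear the crosses at 18 °C. Gal80ts keeps hid off during growth, and GFP made during induction will still mark the domain at dissection.

2. Give 6 h at 30 °C, then 6 h at 18 °C, and dissect at hour 12. This step matters most because it lets both dying and surviving cells show the reporter. Do not substitute a 16 h pulse for stronger killing, since the dying cells will be largely dim after recovery.

3. Fix some siblings as the pulse ends. They should have active caspase but little extra reporter, which shows how much signal develops afterward.

4. Put larvae without hid through identical shifts. They reveal normal puc expression and any effect of temperature alone.

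5. Inspect the staining before screening. If caspase is present and the reporter is unchanged, extend recovery to let it accumulate. If death is widespread and only survivors stain, cut the pulse to catch cells earlier in apoptosis.

6. Record GFP, caspase and reporter independently. Survivors inside the domain may be reacting to their own Hid, so their signal does not prove communication from dying cells.

7. Repeat the setup with 0, 6, 12 and 24 h of recovery whenever the driver, tissue or reporter changes, because the useful period may move.

The schedule has only qualitative support, so confirm double-labeled cells in our stock before ranking mutants. Do not assume that it applies to phospho-JNK staining. Crosses containing p35 should escape the signal loss, because undead cells keep expressing the reporter.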